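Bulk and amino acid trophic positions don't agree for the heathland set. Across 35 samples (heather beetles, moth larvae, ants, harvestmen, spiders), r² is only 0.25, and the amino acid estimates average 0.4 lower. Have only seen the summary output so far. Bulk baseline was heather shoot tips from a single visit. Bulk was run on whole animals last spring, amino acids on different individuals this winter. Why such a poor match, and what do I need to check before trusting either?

The likeliest cause of the 0.4 offset is the bulk baseline, while the low r² probably comes from comparing different individuals over a short trophic range. A baseline error shared by every sample can't change r², so I have two things to explain. The spiders could contribute to both.

First I need to plot the 35 pairs by taxon with a 1:1 line. Heather beetles are the anchor, since they should sit at 2 by both methods. Then I'll check these in order:

1. If the beetles are high by bulk only, I should suspect the baseline. Heather is typically depleted in 15N and varies by patch and season, and just 1.4‰ explains the whole offset at 3.4‰ per level. I'll recalculate with the beetles as the baseline at position 2, trying an enrichment factor of 2.3‰ as well.
2. If the spiders are low by amino acids only, I should check the equation. Spiders appear to add only about 1.9‰ to Glu minus Phe, so the usual 7.6‰ puts them about 0.75 too low. The value is uncertain, but a gap well below 7.6‰ between spiders and beetles would support using TP = 2 + (Glu − Phe − β − 1.9) / 7.6. I wouldn't assume it applies to harvestmen.
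3. If taxon means agree apart from the offset but individuals scatter, the pairing is the likely problem. Different ants or spiders needn't share a diet, so I should compare means by taxon and site, and check whether collection dates and life stages matched.
4. If the beetles are low by amino acids only, beta is suspect. An error of 3‰ also gives 0.4 levels. I need to confirm that the calculation used the terrestrial value (−8.4‰ for plant Glu minus Phe), and ideally measure it in heather. A gap that grows in predators points more towards the discrimination factors.
5. If the mismatch is mainly in harvestmen, ants and spiders, they may be eating prey from soil or grass food chains. Phe differing from the herbivores would support that, and I'd need litter and detritivore baselines.
6. If a few points drive the result, I'll check their IDs, Phe peaks and run standards.

If it's still unclear, the direct test is bulk analysis of leftover powder from 10 to 15 amino acid samples, at about 1 mg each. Until then, I'll report taxon means by both methods and favour whichever puts the herbivores near 2, though that won't validate the spider estimates.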